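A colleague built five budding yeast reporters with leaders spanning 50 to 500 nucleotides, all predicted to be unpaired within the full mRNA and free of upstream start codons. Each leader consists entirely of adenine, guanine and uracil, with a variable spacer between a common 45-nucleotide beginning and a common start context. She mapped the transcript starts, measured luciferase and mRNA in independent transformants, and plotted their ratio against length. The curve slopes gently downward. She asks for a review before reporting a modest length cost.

Her reading is sound. A length series becomes misleading when selection against folding enriches repressive cytosine-rich motifs, so that longer leaders carry more inhibitors, or when truncation changes the sequence next to the cap. These leaders contain no cytosine, so those motifs cannot occur anywhere in them. Their cap ends are also identical. There is no reason to rebuild the series, and the ordinary analysis can go ahead.

1. Subtract the background of a strain without the reporter from each luminescence reading, and use readings within the instrument's linear range.

2. Express luciferase activity per amount of cells, and reporter mRNA relative to a stable reference transcript. Divide the first by the second for each culture, so that differences in transcript abundance are not counted as differences in translation.

3. Average technical repeats within each transformant. The independent transformants are the replicates for estimating uncertainty.

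4. Divide each ratio by the mean for the 50-nucleotide leader. Plot all the points against the mapped leader lengths, with a logarithmic vertical axis so that equal fold changes look equal.

5. Calculate the difference in mean log ratio between the shortest and longest leaders, with its confidence interval. Convert both back to the original scale and report them as the fold cost over that range. Show the intermediate lengths so readers can see the shape of the decline.

6. State the reporter, growth conditions and leader composition alongside the estimate.

She can report, as she intended, that lengthening these unstructured leaders modestly reduces protein made per transcript. That is consistent with scanning not being the rate-limiting step under her conditions. It does not establish whether ribosomes move by diffusion or are driven by a motor, and it need not extend to structured natural leaders. Her proposed conclusion makes neither claim, so it can stand as written.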